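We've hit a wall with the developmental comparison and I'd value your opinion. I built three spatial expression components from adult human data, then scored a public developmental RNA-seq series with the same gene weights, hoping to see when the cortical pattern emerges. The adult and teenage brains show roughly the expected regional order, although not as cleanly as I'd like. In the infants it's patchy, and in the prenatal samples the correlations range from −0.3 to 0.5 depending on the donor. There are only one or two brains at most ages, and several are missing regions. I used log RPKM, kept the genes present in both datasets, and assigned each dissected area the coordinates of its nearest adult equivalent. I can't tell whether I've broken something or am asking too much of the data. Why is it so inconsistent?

You're probably asking too much of the data, and the adult result argues against a broken pipeline.

1. Sampling noise is likeliest. With about eleven cortical areas, a correlation has a standard error near 0.3, enough to explain your prenatal range. Subsample adults to each young donor's regions and see whether they scatter similarly.
2. The adult pattern may be weak early on, when cell composition differs and areal matches are approximate. Compare by area label, excluding ambiguous early dissections.
3. Age and RNA quality may distort scores. In the developmental series, keep neocortex only, drop poor samples and barely expressed genes, and center each gene within donor. Refit the adult model on the shared genes.

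If your weights came from cortex-only PLS against position, also try fitting the whole adult brain, since contrasts between structures can help define the axes. Check whether the adult ordering improves, but don't expect a prenatal rescue.

Then pool donors with at least eight areas into prenatal, infant, child and older groups, bootstrapping donors for intervals. You may establish a broad strengthening with age, but probably not an onset date.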